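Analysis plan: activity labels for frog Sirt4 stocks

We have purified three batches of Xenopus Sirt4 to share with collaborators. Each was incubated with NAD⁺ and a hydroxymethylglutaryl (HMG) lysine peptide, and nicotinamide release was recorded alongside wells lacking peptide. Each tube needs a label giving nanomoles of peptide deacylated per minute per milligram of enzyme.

The natural first move is to subtract the blank and count each nicotinamide as one deacylation. However, HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without removing the modification, which peptide-free wells cannot reveal.

We will therefore quantify product by LC-MS against standards in matched reactions, calculate f = deacylated peptide / blank-corrected nicotinamide, and multiply each activity by f. An acetyl peptide control should give about 1. Draft labels will use 0.4, since uncorrected activities could be roughly 2.5-fold too high. That factor has little evidence behind it, so final labels await our own measurement.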